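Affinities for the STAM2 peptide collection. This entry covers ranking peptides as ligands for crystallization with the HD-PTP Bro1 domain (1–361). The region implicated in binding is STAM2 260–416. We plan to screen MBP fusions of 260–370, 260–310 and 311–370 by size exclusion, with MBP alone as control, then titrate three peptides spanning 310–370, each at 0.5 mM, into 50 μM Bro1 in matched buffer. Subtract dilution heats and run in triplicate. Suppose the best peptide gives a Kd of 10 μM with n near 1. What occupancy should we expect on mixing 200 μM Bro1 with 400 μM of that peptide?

We have protein and peptide at comparable concentrations, so we need to account for the peptide used up by binding. Calling the complex x, in micromolar, we write (200 − x)(400 − x) = 10x. The physical root is about 191 μM, leaving 9 μM free Bro1 and 209 μM free peptide.

How far can we trust the Kd going in? With 50 μM Bro1 in the cell, our c value is 5, and a 0.5 mM syringe typically takes us to a molar ratio of about two. That gives a shallow curve that stops short of full saturation, but it is fittable with matched buffer and dilution heats subtracted. Even a twofold error in Kd only moves occupancy between about 92% and 98%. We would need a true Kd near 60 μM to fall to 80%, which is unlikely given a reasonable fit.

We might also have less peptide than we think, since weighed peptide includes water and counterions. However, n near 1 argues against a large mismatch between our stocks, and even a 20% shortfall would leave about 93% occupancy.

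So we should expect about 95% of Bro1 to be occupied, or roughly 190 μM complex, in the titration buffer at the same temperature. That is a good starting mixture for crystallization. A 1:1 dilution with reservoir would initially give about 92%, provided the reservoir solution doesn't change the affinity.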